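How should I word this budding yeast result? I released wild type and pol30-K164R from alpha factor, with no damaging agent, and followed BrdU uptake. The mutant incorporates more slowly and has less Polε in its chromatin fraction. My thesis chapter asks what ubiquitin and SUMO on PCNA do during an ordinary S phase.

**Best answer:** For now, write "the allele impairs replication." Fission yeast K164R behaves as partly defective PCNA: deleting Rad18 doesn't reproduce its bulk slowdown, and deleting Rad18 or the SUMO ligase Pli1 doesn't reproduce its Polε loss. Losing ubiquitylation there causes subtler trouble, namely lagging late regions, less loaded PCNA and extra single-stranded gaps.

Reports vary, and SUMO dominates in your organism, so test rad18Δ, siz1Δ and rad18Δ pol30-K164R yourself. Credit ubiquitylation only where rad18Δ shares the point mutant's defect and the double is no worse.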